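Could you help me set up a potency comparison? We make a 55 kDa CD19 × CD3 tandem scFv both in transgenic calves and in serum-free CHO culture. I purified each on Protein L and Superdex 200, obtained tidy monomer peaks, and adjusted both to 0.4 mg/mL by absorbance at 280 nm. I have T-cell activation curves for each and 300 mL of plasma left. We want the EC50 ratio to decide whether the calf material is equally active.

Your ratio depends on how much of that absorbance belongs to product. Despite its reputation, Protein L can bring bovine IgG out of plasma, along with albumin–product complexes and kappa chains of roughly 50 kDa. The kappa chains elute with your monomer, so the calf preparation could look weaker simply because its concentration is overstated. I would prepare it again.

1. Bring the remaining plasma to 50% ammonium sulfate saturation and dissolve the pellet in PBS. Stopping at 30% risks losing over half the product.
2. Bind to Protein L, wash and elute with acid. Neutralize, then exchange into PBS at pH 7.2.
3. Run this through Protein G and **keep the unbound material**. IgG sticks, whereas your fragment has no Fc and should pass. Confirm that on a small portion, and drop the step if it binds. The serum-free batch does not need it.
4. Assay bovine IgG by ELISA and multiply by volume to obtain masses. Removal equals 1 − (IgG mass after / IgG mass before). Determine product recovery too.
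5. Resolve aggregate, dimer and monomer on Superdex 200, keeping the fractions separate.
6. Load about 500 ng of each on a nonreducing 8% gel and silver-stain it, looking for a 50 kDa band beneath the product. In reduced samples, disulfide-linked light chains move to about 25 kDa while product remains near 55 kDa. Verify product and albumin by blot or ELISA, as unreduced albumin runs in the same region.
7. Combine the least contaminated monomer fractions. Leave out the dimer shoulder, where albumin complexes are more plentiful.

Now remeasure both concentrations, repeat the curves side by side, and divide the calf EC50 by the CHO EC50. If kappa chains remain, use a product-specific assay for concentration and include antigen-negative target cells to check for unwanted activation. Low-salt running buffer is not an established way to remove them.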